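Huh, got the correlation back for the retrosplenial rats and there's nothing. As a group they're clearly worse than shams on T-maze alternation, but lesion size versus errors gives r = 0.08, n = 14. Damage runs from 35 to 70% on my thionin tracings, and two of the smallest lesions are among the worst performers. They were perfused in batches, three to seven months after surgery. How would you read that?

I'd read it as uninformative about lesion size, and it leaves your group deficit intact. My first suspicion is the damage measure. Lesioned tissue collapses and is cleared over months while neighbouring cortex shifts into the gap, so tracing the visible lesion can make a large old one look small. Thionin also stains glia, so tissue that has lost its neurons can pass as spared, perhaps more so as the scar fades. With survival ranging from three to seven months, both errors may differ between batches.

The quickest check is to plot lesion size against survival time and see where those two poor performers fall. If they were perfused late, underestimation becomes a good bet, though batch could also reflect surgery or processing differences. Either way, I'd remeasure surviving retrosplenial cortex, blind to behaviour, at fixed rostrocaudal levels, as a percentage of that in shams of similar age. Use NeuN on spare sections, or check the thionin borders at high power. The stains don't always disagree, and may differ less in layered cortex, so compare them in a few early and late brains first.

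Next, consider where the damage is. Score granular and dysgranular cortex separately, along with caudal sparing and the less damaged hemisphere, and look for encroachment on the cingulum bundle or hippocampus, especially in those two rats. A small lesion that cuts the cingulum could do disproportionate harm. Treat these comparisons as exploratory.

There may also be little slope to find. If 35% damage is already enough to disrupt alternation, more may add little. And with 14 rats, your 95% interval runs from about −0.47 to 0.59, which leaves room for a substantial relationship. Correlate errors on odd and even sessions as well, because if the rats don't rank consistently, no anatomical measure will predict their scores.

If remeasuring changes nothing, report the group effect with the scatterplot and interval, keep both rats in, and avoid claiming that size doesn't matter. For the next cohort, perfuse at one fixed interval and, if you can, get T2 scans soon after surgery to confirm that each lesion took and where, remembering that oedema overstates its size.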